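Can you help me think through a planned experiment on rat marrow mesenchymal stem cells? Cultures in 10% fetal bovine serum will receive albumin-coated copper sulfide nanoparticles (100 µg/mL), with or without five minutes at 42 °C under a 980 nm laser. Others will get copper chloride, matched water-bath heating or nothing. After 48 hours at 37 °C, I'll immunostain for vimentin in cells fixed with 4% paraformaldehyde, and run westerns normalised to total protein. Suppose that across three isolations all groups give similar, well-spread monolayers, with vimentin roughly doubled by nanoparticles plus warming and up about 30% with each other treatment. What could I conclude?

Irradiated cultures could differ from the rest through cell loss, since water absorbs at 980 nm and there is no laser-only group. However, five minutes at 42 °C is mild, and doubling vimentin through selective survival or altered density would need a substantial change in the cultures. Similar, well-spread monolayers argue against that, and total-protein normalisation handles modest differences in cell number.

The controls also match the combined treatment only one ingredient at a time. Two independent 30% increases would give roughly 60 to 70%, which is not far from a doubling at western blot precision. Warming might also increase copper release or uptake, an effect absent from both the copper chloride and water-bath groups. The excess therefore need not reflect anything peculiar to light.

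The supported conclusion is that nanoparticles plus laser warming roughly double vimentin per unit protein at 48 hours, exceeding particles, copper salt or heat alone, without obvious damage. Claiming synergy or a specifically photothermal mechanism would require laser-only and nanoparticle-plus-water-bath groups. The finding concerns vimentin abundance: these stem cells already express it, so an increase would not by itself show differentiation into fibroblasts.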